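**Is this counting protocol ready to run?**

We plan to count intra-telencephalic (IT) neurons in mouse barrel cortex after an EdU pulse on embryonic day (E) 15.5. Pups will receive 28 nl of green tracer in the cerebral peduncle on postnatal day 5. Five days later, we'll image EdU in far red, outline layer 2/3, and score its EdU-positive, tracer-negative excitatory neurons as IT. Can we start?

**Best answer**

Bleed-through is the usual worry, but green and far red separate well.

What catches my eye is naming cells by their lack of tracer. That misleads whenever the counted population includes other cell types that the label misses. In deep cortex it does: small peduncle injections mainly mark E13.5 neurons and skip the non-callosal E12.5 cohort. Calling those IT can reverse the apparent birth order, which is why deep-layer work needs positive labeling from a saturated corpus callosum before axons are pruned.

You, however, are counting layer 2/3. Its excitatory neurons are IT by textbook anatomy, with the subcortical projections coming from layers 5 and 6. However patchy your tracing, there is no hidden extra-telencephalic population in your outline to misclassify. Run it as written, and report those neurons as IT.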